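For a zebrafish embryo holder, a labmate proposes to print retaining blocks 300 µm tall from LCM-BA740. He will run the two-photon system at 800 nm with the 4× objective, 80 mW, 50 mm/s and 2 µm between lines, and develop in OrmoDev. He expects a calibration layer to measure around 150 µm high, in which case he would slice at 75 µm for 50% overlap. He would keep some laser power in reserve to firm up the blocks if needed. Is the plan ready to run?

The slicing has to change first. Halving the calibration height sounds cautious, but under these conditions a single developed layer is about five times as tall as the spacing that multilayer parts can use. His 75 µm step is therefore still about two and a half times too large. He should expect blocks that fall short, lose their shape or are missing after development.

The reserve power offers no protection, because a stronger beam does not make wide spacing work. He needs layers no more than 30 µm apart, which preserves blocks of this height without any further tightening. He should measure the finished blocks from the side, since closer layers and higher power both increase height and can carry a part past its design.

Ten layers will take longer than four, but he can recover the time through scan speed. At 80 mW, the 30 µm spacing holds from 50 to 200 mm/s. He should run the holder at 800 nm, 80 mW and 150 mm/s, with 30 µm between layers and 2 µm between lines.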